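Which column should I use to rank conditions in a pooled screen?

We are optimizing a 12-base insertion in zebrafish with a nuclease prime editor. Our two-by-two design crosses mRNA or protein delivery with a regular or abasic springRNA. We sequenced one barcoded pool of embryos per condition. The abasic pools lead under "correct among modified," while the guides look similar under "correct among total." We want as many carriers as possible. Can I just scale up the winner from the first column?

Use "correct among total," since it tracks how common your desired allele is in the animals. Your columns probably disagree because the abasic site stops the reverse transcriptase from running into the scaffold. With fewer of those products, the modified category gets smaller. That can happen without any additional correct alleles, and in zebrafish this is the outcome to plan for, even though cultured human cells do benefit.

Your grid also omits the most useful factor, which is a homology arm. Add a pegRNA with an arm of around 13 nt directly after the scaffold, ahead of the insert template and primer-binding site. For very short inserts, this tends to beat a springRNA severalfold, probably because pairing guides the far junction into place. At twelve bases, try ribonucleoprotein delivery first.

Evidence at that insert length is sparse, and one pool per condition hides variation between embryos. Before scaling up, sequence about ten embryos separately for each guide and compare exact reads over total reads. Check actual carrier rates later by sequencing offspring.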